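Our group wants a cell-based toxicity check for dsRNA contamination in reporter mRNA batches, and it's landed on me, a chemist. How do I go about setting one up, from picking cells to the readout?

I'd transfect each batch into A549 cells and measure viability against a clean mRNA spiked with known amounts of dsRNA. A549 cells are easy to grow and respond well to dsRNA, whereas HEK293T cells respond poorly. Get an authenticated, mycoplasma-free stock and some hands-on culture training, then freeze plenty of early vials. Grow them in DMEM with 10% fetal bovine serum at 37 °C and 5% CO2.

Seed 10,000 cells in 100 µl per well of a white 96-well culture plate, filling the edge wells with buffer to limit evaporation. The next day, add 10, 30 and 100 ng of mRNA in triplicate, using about 0.3 µl of Lipofectamine MessengerMAX per 100 ng. Read reporter expression at 24 hours and viability with CellTiter-Glo at 24 to 48 hours. If your reporter is firefly luciferase, use resazurin for viability, since CellTiter-Glo relies on the same chemistry.

Every plate needs medium blanks, untreated cells, lipid alone, a clean reference mRNA and transfected poly I:C (about 50 ng) as a positive control. Match the reference's cap and nucleotide modifications to your batches, and freeze single-use aliquots. For calibration, anneal two complementary transcripts of about 500 bases and spike this into the reference at 0.01 to 3% by mass.

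Death is a fairly insensitive readout, so save the medium for an interferon beta or CXCL10 ELISA, which should catch lower contamination. If you'll test batches often, A549-Dual cells are more convenient because they report interferon signalling through a secreted luciferase.

Run known good and bad batches on three separate days before fixing pass limits. At least 80% of the reference's viability is a reasonable starting point. Uncapped RNA and endotoxin can also provoke cells, so confirm failures with a J2 antibody dot blot, or by showing that cellulose purification removes the effect. If you only need dsRNA content, that blot or a dsRNA ELISA is quicker than cells.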